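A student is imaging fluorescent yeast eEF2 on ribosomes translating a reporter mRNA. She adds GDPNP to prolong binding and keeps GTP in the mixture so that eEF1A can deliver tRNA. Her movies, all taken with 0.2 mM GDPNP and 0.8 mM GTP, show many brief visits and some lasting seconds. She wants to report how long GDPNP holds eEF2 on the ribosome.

Question 1. Why might her slow lifetime apply only to this mixture?

Answer. Bound eEF2 might lose GDPNP without leaving. Capturing GTP would then allow hydrolysis and release, whereas capturing another GDPNP would extend the stall. Bacterial EF-G appears to behave this way, with stalls lengthening severalfold in analog-rich mixtures. That mechanism is inferred from kinetics, and eEF2 needs its own test.

Question 2. What should she measure and fit?

Answer. She should use at least three GDPNP:GTP ratios, such as 1:4, 1:1, and 3:1, plus GTP alone, all at 1 mM total. She should fit each by maximum likelihood to p(t) = (f/τslow)exp(−t/τslow) + ((1−f)/τfast)exp(−t/τfast), giving every condition its own slow fraction f and lifetime τslow. Truncated events count as censored. Bleaching can hide a trend, so she should correct with 1/τ = 1/τobserved − 1/τbleach.

Question 3. How should she interpret the fits?

Answer. If only f rises, the data fit departure with analog still bound. If τslow also rises, and fluorescence stays unbroken during long events, exchange is supported. She must then quote each lifetime with its ratio.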